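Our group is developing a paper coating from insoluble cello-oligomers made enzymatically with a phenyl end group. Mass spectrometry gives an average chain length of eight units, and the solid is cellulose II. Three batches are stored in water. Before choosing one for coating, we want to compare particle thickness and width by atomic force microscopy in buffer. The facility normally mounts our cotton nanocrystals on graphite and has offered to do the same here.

These particles are assemblies of short cellulose II chains, so success with native cotton nanocrystals does not establish a suitable support. Related p-nitrophenyl oligomers appear as rigid sheets on mica, but as soft, round, poorly tracked features on graphite. Their heights are similar on both, so a sensible thickness cannot vouch for a width.

**Support.** Mica is our provisional choice. The evidence is limited and largely qualitative, and our end group and chain length differ. We will first image one batch on both supports, judging tracking and outline stability, then fix one support for all batches.

**Preparation.** We will prepare each mica specimen identically.

1. Disperse the solid in water at about 4 mg/mL.
2. Spread 60 µL over about 1 cm² of freshly cleaved, untreated mica.
3. Air-dry for 16 hours at room temperature.
4. Rinse with deionised water and remove droplets with gentle carbon dioxide flow.
5. Surround the mica with nail polish and let it set.
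6. Mount it and add about 220 µL of 50 mM sodium acetate, pH 5.0.

**Imaging.** We will use tapping mode with a probe of about 0.25 N/m and 5 nm radius, keeping force low to avoid moving sheets. Trace and retrace must agree, and outlines must survive rescanning. Phase will provide only supporting evidence of rigidity, because adhesion also affects it.

**Measurement.** We will take several profiles across each isolated sheet and exclude overlapping aggregates. If fields are crowded, we will reduce loading equally across batches. Upright chains should give about 0.5 nm × 8 = 4 nm, plus a little for the end group. Roughly twice that suggests double sheets or longer chains.

**Reporting.** Dimensions will describe support-bound, dried and rehydrated particles, since either surface may reorganise or select assemblies. The effect of drying is unknown, and this recipe has not been compared with dilute or never-dried deposition.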